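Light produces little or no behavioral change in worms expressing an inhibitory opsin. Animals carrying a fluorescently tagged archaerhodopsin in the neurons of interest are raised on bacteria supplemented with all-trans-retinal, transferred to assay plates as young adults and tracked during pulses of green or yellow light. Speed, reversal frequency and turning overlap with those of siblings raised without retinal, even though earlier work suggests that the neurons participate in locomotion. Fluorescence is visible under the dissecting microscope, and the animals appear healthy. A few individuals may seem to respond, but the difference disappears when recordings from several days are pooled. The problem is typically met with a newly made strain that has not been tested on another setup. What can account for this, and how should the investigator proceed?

Insufficient light is the likeliest cause, because archaerhodopsin needs much more than channelrhodopsin. Testing an established strain that paralyzes in light, raised on the same plates, quickly separates setup faults (1 and 2) from the others.

1. Illumination is weak. Measure at the agar and aim for roughly 5 to 10 mW/mm² near 550 to 570 nm, retaining no-retinal controls for heating.
2. Retinal has degraded. Seed with fresh retinal at 100 to 500 µM, keep plates dark and test promptly after transfer.
3. Membrane expression is poor. Look for aggregates by confocal microscopy, and try independent lines or GtACR2 with blue light.
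4. The assay hides the effect. Align responses to light onset and test when the neurons should be active, such as during local search for reversal neurons.

If histamine-gated silencing with HisCl1 also fails, the neurons may be dispensable under these conditions, possibly because others compensate. To check, try a broader HisCl1 driver that includes them. If behavior changes, knock down HisCl1 in your neurons with sense and antisense RNA, confirming that knockdown has not spread. Restored behavior on histamine suggests that they contribute.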